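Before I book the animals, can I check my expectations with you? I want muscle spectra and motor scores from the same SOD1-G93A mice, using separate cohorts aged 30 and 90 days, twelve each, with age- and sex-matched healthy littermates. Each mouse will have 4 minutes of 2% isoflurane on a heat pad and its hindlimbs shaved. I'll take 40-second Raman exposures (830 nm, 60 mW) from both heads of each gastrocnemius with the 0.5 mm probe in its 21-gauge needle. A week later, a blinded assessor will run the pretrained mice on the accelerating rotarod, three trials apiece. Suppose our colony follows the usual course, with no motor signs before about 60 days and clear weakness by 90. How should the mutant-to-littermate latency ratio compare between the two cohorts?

The main thing to weigh is whether taking the spectra could alter the rotarod scores a week later. A 21-gauge needle is about 0.8 mm wide, and four insertions will damage some fibres. Each exposure also delivers 2.4 J, so some warming at the tip is plausible. However, muscle absorbs weakly at 830 nm, and scattering and blood flow spread the energy. Any injury should be confined to small tracks, with soreness largely gone and repair well advanced by seven days.

Littermates receive the same treatment, so distorting the ratio would require a lasting deficit that differs by genotype. Older mutants may repair less well, and the needle is relatively larger in young mice, but these lesions would have to impair whole-limb performance to rival the disease. That is unlikely unless an insertion causes a substantial bleed or nerve injury, which should show as limping.

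The other handling is less of a concern. Four minutes of isoflurane clears quickly, the heat pad limits cooling, and shaving leaves the gripping surfaces of the paws untouched. None should affect running a week later.

The delay does mean that your motor scores belong to days 37 and 97. The first is still comfortably before onset, while the second allows another week of decline, so label the scores with those ages.

I would expect a mutant-to-littermate latency ratio close to 1 in the younger cohort and clearly below 1 in the older one. Something like 0.4 to 0.7 is a rough guess for the latter, depending on your colony and acceleration settings. You can reasonably attribute that fall to disease progression and book the animals as planned.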